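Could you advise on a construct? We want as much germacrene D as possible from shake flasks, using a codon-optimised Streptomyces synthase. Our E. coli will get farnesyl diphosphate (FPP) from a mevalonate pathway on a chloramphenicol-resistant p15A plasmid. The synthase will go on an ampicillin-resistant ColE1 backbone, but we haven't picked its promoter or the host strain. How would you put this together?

Two plasmids usually raise the question of compatibility, but your origins and markers differ, so that is settled. The open choice matters more, because it decides how much capacity stands at the end of a boosted pathway.

A terminal enzyme that is plentiful by everyday standards can still be outrun by an engineered supply. It then sets the production rate, and its unused substrate may signal the earlier enzymes to slow down.

For you, that enzyme is germacrene D synthase and the signal would be FPP, an inhibitor of mevalonate kinase. Reach for the customary trc promoter and you may get a working strain that makes a fraction of what it could, with nothing to tell you so. More synthase probably helps both by converting FPP faster and by easing the inhibition.

I would start with the synthase alone under T7, because an optimised gene on a high-copy trc plasmid can still be limiting. That dictates a DE3 host, such as DH1(DE3). Drive the upstream pathway moderately, from lacUV5. The evidence covers few enzymes: pentalenene and epi-isozizaene titres roughly triple, whereas plant α-isocomene rises by about a fifth. Yours needs its own check, so build a trc control in the same host with the same pathway plasmid. Try several IPTG levels and measure at 24, 48 and 72 hours. Higher titre with more soluble synthase and less FPP would indicate that the synthase had been limiting.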